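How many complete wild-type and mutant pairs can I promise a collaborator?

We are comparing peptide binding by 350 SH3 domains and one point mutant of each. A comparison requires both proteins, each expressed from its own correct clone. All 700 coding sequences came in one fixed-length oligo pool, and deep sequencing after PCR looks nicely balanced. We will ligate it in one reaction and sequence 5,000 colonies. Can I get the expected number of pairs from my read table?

Best answer: That table supports only an optimistic estimate. Cloning can heavily skew balanced, same-length inserts, and needing both partners compounds the loss. Allow for recovering half the sequences, which would leave about a quarter of the pairs if losses were independent. That is a precaution based on scant evidence, so check your transformation before promising anything.

Get far more than 5,000 independent transformants with a short outgrowth. Save some plates for picking, and scrape representative others whose colonies greatly outnumber your picks. Sequence those plasmids with minimal amplification to obtain each design's frequency p, using zero when it is absent. From individually sequenced pilot clones, estimate the pure, readable proportion u and the perfect proportion q.

Each design's recovery chance is R = 1 − (1 − u·p·q)^N, with N = 5,000. Expected pairs are approximately the sum of R(wild type) × R(mutant) over your 350 domains.

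If that falls short and larger N barely moves it, further colonies will mostly duplicate what you have. Spend the money on recloning independently or resynthesizing the missing partners as a smaller pool.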